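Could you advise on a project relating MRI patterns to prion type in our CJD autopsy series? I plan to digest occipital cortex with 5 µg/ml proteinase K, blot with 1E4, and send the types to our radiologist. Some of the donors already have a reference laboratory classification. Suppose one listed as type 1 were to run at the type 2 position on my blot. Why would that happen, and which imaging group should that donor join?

Under those conditions, type 1 PrP^Sc does give an unglycosylated band of about 19 kDa. It appears with 1E4 after 5–10 µg/ml proteinase K (PK), whereas the familiar 21 kDa band dominates above 25 µg/ml. Abnormal PrP that is mostly PK-sensitive can produce a similar band, which fades from 25 µg/ml.

The reason is unsettled. Perhaps 1E4 prefers a shorter fragment that extra enzyme destroys, or perhaps the 21 kDa core needs more enzyme to form. Neither idea has been tested, and seeing the band shift would not choose between them. Your plan is the same in both cases.

1. Send the radiologist no types from the mild digest. Treat any 1E4 type 2 call made at 25 µg/ml or less as needing a repeat.
2. Digest fresh aliquots from the whole series with 50 µg/ml PK for one hour at 37 °C. This is the change that matters most.
3. Run type 1, type 2 and non-CJD brain alongside them, and probe a second blot with 3F4.
4. Compare lanes at equal load and exposure. The controls must give 21 kDa, 19 kDa and nothing, respectively. If they don't, stop typing and troubleshoot. Avoid overexposed film, on which even non-CJD brain shows a faint band in practice.
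5. Read each donor's dominant unglycosylated band. If 21 kDa takes over, report predominantly type 1. If 19 kDa still dominates, report type 2.
6. If nothing survives, leave the donor untyped, but don't rule out prion disease. Histoblot frozen sections using thermolysin at 150 µg/ml for one hour at 70 °C, with 3F4 and non-CJD tissue for comparison. That detects PrP^Sc without typing it.

Place your discordant donor according to the 50 µg/ml result, and build the imaging groups from those results alone.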